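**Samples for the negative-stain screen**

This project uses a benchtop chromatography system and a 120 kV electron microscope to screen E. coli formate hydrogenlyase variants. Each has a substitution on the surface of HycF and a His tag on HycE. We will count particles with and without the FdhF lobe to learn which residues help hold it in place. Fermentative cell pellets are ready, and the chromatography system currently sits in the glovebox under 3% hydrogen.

1. **Move the purification to the open bench, and stay in air from lysis through staining.** Under hydrogen even the parent enzyme loses practically all its FdhF while remaining an active hydrogenase, so every variant would look defective.
2. **Process the parent first**, using nickel capture and gel filtration of LMNG-extracted membranes. Buffers may contain 1 mM DTT, which does not prevent retention in air.
3. **Collect the earlier main peak**, because the later one is missing HycC and HycD.
4. **Look for a co-eluting 80 kDa band and confirm FdhF by mass spectrometry.** Neat particles and good activity are no proof of its presence.
5. **Score each variant against parent prepared alongside it.** Even the parent will be only partly occupied.
6. **Record the results as applying to air-exposed enzyme.** Air harms the [NiFe] site and leaves about a twentieth of the hydrogen uptake, so activity assays need their own anaerobic samples.

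This advice rests on little evidence. Confirm it once by purifying half a parent pellet in each atmosphere and comparing FdhF relative to HycE.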